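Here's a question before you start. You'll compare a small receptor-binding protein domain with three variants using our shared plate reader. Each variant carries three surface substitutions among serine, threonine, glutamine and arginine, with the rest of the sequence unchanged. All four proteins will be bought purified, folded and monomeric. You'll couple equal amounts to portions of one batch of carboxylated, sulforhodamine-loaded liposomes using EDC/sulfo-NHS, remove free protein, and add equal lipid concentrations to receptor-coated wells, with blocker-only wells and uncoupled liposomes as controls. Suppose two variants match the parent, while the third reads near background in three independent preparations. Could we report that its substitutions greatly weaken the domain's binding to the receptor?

The signal measures liposomes retained after washing, which depends on both the domain's affinity and the number of accessible copies on each liposome. Attributing a loss to affinity therefore requires comparable display.

Several alternatives can be set aside. The proteins are folded and monomeric, so gross misfolding is unlikely. A single liposome batch at equal lipid concentration makes dye loading comparable, and the controls account for nonspecific sticking. EDC/sulfo-NHS couples mainly through lysines and the amino terminus, and exchanges among serine, threonine, glutamine and arginine neither add nor remove those sites. A new attachment point that buries the binding face is therefore improbable.

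Identical attachment sites, however, do not guarantee identical yield. Carboxylated and sulfo-NHS-activated surfaces are negatively charged, and coupling competes with ester hydrolysis, so yield often depends on electrostatic attraction concentrating the protein at the surface. Replacing up to three arginines could substantially change a small domain's net charge and reduce that attraction. Whether this applies depends on the actual substitutions and coupling buffer, which are unspecified. A purchased stock containing Tris or another competing amine could also couple poorly. In either case, the uncoupled protein would be discarded during cleanup, and the same failure would recur in all three preparations.

The loss need not be complete to mislead. Liposome retention is multivalent and can fall steeply with ligand density, so a severalfold drop in coupling could bring an unchanged binder close to background. The same steepness could exaggerate a modest affinity change. Neither control detects this, and the two successful variants establish nothing about the third's loading.

The result alone therefore carries a real risk of mistaking poor coupling for greatly weakened binding. Before that claim is reported, the free parent and third variant should be titrated, in matched buffer, as competitors against parent-coated liposomes on the same reader. A large loss of competing potency would support the claim, whereas similar curves would point to the conjugation.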